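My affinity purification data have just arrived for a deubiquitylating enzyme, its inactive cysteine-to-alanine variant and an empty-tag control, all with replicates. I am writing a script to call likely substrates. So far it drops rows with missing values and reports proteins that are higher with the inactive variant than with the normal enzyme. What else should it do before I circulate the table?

A table sent out now would omit every substrate that binds only the normal enzyme. Both of your filters remove such proteins, yet the inactive variant can lose real substrates, apparently when free ubiquitin gets stuck in its active site.

Restore the incomplete rows first. Have the script compare each bait with the empty tag, using twofold enrichment and a 5% false discovery rate initially, and take the union of the hits. Where the control has no values, flag consistent detection with a bait as a presence-or-absence hit.

Next, correct for bait abundance and add log2(inactive/normal) as a descriptive column with no cutoff. Label proteins reproducibly found only with normal enzyme as candidates too.

Finally, blot the eluates for ubiquitin. Prominent 8–17 kDa bands confined to the variant argue for following up that group first, whereas a high-molecular-weight smear fits successful trapping. The check matters because the blockage is inferred from little evidence and enzymes differ. Tell your readers that all entries await independent binding and cleavage tests.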